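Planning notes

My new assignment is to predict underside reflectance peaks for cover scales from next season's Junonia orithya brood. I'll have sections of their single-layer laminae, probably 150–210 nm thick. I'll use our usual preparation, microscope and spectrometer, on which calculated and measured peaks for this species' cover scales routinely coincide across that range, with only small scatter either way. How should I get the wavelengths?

I remember that Junonia underside spectra can lie some 60 nm to the red of an ideal film calculated from sections, so that optical fits come out about 20 nm thicker. Whether that reflects scale optics or biased inputs is unresolved. It also differs from lab to lab, which is why each setup needs its own comparison of spectra with sections.

Ours already has that comparison, and there is no consistent shift. The new brood involves the same species, scale type, thickness range and procedure. Adding somebody else's offset would only introduce an error.

So I'll take at least twelve thickness readings over three or more scales per patch and treat the lamina as a film in air with index 1.56. At normal incidence, maxima fall at λ = 4nd/(2m + 1), where n is the index, d is thickness and m is 0, 1, 2 and so on. For the final numbers, I'll average full spectra over our thickness spread and illumination cone. I'll report those peaks uncorrected.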